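When a signal depends on two things happening, its absence cannot tell you which one failed.

Biochemists ask whether a helicase, a motor that separates DNA strands, can pass an attached protein by measuring how much DNA comes apart. But the motor must also get onto the DNA. An obstacle attached too early can lower the yield, probably by hindering that step, and a motor capable of passing looks blocked.

Gene editors meet a similar difficulty when choosing guide RNAs for paired enzymes that each cut one DNA strand. Auditioning guides singly, with an enzyme that cuts both, rejects some that work well in pairs, possibly because the second cut asks more of them. Both tests demand more than the ability under study.

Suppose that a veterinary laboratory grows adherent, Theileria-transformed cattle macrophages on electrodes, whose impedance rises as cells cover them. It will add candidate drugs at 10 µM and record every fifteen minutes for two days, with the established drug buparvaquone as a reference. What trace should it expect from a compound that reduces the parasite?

The electrodes sense a consequence one step removed from the target, so success can go unrecorded. Parasite loss corresponds to passing the obstacle, and a change in host growth or attachment is the further requirement. An active compound might therefore give the same trace as solvent alone, and be abandoned.

In ordinary cultures, a compound can rival buparvaquone at lowering Theileria load while the host multiplies normally for days. The evidence covers one chemical family, and whether impedance would catch some subtler change needs checking. Prepare matching wells, including solvent and 50 ng/mL buparvaquone, and stain them at 48 hours with DAPI and a parasite nuclear marker. Count parasite nuclei in at least 50 cells per condition, in three experiments, and call no compound inactive on its trace alone.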